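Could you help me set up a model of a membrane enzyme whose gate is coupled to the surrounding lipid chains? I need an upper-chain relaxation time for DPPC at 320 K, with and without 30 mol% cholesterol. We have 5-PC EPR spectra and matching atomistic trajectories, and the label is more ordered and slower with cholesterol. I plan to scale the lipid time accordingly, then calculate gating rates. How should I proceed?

Get that input from the unlabelled lipids first. In fluid DPPC simulations, expect greater order but nearly unchanged time, even when the label slows twofold. A fixed-diffusion cone model would wrongly shorten it.

At sn-2 carbon 5, normalize the cross product of the C–H bonds to obtain u. For each composition, fit ⟨P2(u(0)·u(t))⟩, through its plateau, to (1 − S²)[w exp(−t/τ1) + (1 − w) exp(−t/τ2)] + S². Give your gating model order S and time wτ1 + (1 − w)τ2 separately. Findings differ between laboratories, so check against NMR relaxation before calculating rates.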